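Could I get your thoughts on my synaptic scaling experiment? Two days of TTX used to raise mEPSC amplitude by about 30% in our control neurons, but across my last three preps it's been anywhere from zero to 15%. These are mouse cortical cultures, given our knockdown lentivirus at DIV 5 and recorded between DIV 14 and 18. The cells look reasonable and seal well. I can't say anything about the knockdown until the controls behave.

My first suspicion is that your recent cultures are less active, leaving TTX little to silence. Compare absolute mEPSC amplitudes with your old data: larger untreated events suggest the cells have already scaled up, whereas an unchanged baseline points toward failed blockade or induction.

1. Check spontaneous firing in culture medium by calcium imaging or cell-attached recording. If bursts are rare, look at surviving density, glial coverage and any new B27 or serum lot, and return to your earlier conditions.

2. The TTX may have weakened or been diluted by feeding. Use a fresh stock at 1 µM, and check that medium from treated wells still blocks spikes at 48 hours.

3. Age may be adding scatter, since baseline amplitude and scaling change with maturation. Treat at DIV 12 and record at 14, interleaving sister coverslips.

4. If your controls receive control virus, a new batch could be stressing them. Include uninfected wells, and lower the dose or purify the virus if only those scale.

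Next prep, I'd run uninfected and control-virus neurons with and without fresh TTX, aiming for about 15 pyramidal cells each. Keep series resistance, noise and detection threshold comparable, because missing small events shrinks the apparent effect. If neither group scales, try denser plating or an astrocyte feeder layer before returning to the knockdown.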